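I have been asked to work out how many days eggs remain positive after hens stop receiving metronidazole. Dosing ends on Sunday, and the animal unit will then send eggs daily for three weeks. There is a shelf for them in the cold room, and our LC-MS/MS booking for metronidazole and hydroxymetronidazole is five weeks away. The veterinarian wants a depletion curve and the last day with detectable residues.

My first instinct is to collect everything in the cold room and run one batch. But a month at 4 °C can remove over half the metronidazole and about three quarters of the metabolite. Weak positives could vanish, making clearance look early, and unequal storage times would distort the curve. Internal standards added at extraction cannot recover that loss.

So I will homogenise each egg on arrival and freeze single-use aliquots at −20 °C. Both compounds should keep for a month, so I will move the booking forward. I also need an arrival-day assay on some eggs, followed by replicate stored aliquots against fresh standards, to calculate stored divided by initial concentration.

If a month's chilling becomes unavoidable, I will multiply starting levels by 0.40 for metronidazole and 0.25 for hydroxymetronidazole. Predictions near our quantification limits would call for solid-phase extraction with concentration and lower validated calibrators. Those factors rest on limited evidence, so I cannot use them to repair the curve. Every point will carry its storage time and temperature.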